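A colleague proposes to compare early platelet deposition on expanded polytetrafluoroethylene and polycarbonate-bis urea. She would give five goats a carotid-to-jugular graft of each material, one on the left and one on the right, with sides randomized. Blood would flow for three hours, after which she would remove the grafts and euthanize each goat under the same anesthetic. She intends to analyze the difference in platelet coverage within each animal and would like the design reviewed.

Grafting both sides of a goat's neck becomes a concern when the animal wakes and lives with the shunts. Over about four weeks, some such goats develop narrowing of both jugular veins with brain swelling and require euthanasia. Experience is mixed across laboratories, which is why groups doing survival work need to check their own animals.

Her goats, however, will carry the shunts for three hours and never regain consciousness. The experiment ends long before that narrowing can form, and there is no recovery period in which a goat could become ill, whatever drives the swelling.

Pairing is therefore the right choice. Platelet behavior varies between animals, and exposing both materials to the same blood removes much of that variation from the comparison. Giving each goat one graft would require ten goats for the same ten specimens and would throw away this advantage.

I recommend approval as written. She should place both grafts, use her normal anesthetic monitoring and analyze the five within-goat differences.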